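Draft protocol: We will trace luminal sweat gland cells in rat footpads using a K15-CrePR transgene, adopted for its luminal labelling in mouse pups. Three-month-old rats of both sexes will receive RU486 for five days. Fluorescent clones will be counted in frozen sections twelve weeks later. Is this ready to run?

Comments: Not yet. The marker is changing both species and age, and any new setting can bring different populations under one label. A surface profile denoting conventional T cells in blood can include regulatory-like cells in breast tumours. Here, directly labelled myoepithelial cells could be misread as luminal descendants.

In mice, K15-CrePR appears luminal-selective on postnatal days 5–9, yet can mark both layers in adults, even after two days' treatment. Findings vary between laboratories, and for rats this is only a suspicion.

1. Pilot induction during gland formation and in adults, with vehicle controls.
2. Stain soon afterwards for luminal K8 and myoepithelial p63.
3. If only early induction is clean, use it and age the rats afterwards. If neither is, validate another driver.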